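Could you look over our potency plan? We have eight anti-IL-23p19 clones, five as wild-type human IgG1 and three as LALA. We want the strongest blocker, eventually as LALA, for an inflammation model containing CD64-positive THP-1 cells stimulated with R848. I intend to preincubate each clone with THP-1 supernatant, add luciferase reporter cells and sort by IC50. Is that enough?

Your IL-23 comes from cells bearing CD64, and your panel mixes Fc formats. Supernatant makes those formats look equivalent, but in co-culture an Fc able to bind Fcγ receptors gives about 5 to 20 times the potency of LALA, possibly by holding antibody where the cytokine emerges.

Make both versions of each clone. Prime the THP-1 cells overnight with 10 ng/mL IFNγ. In a 96-well plate, combine 250,000 producers, 20,000 reporters, antibody and 8 µg/mL R848 per well. Read when the antibody-free signal peaks, at about 16 hours. In parallel, premix the antibodies with conditioned medium, add the same reporter line and read at about 5 hours. Keep each pair on one plate and include an isotype control.

Cover both plateaus generously. The ratio does not tell you whether the wild type improves, LALA worsens or both, so a narrow series around the soluble IC50 could miss either curve.

If your pairs diverge only in co-culture, take forward the clone whose LALA version does best there. Otherwise, sort them on supernatant as planned.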